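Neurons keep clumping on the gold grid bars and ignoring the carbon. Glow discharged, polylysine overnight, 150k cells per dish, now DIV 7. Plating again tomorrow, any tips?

My best bet is that the carbon is less adhesive than the bars, so add laminin. Glow discharge carbon side up just before coating, and leave overnight in 0.1 to 0.5 mg/mL poly-D-lysine in borate buffer, pH 8.5. Tomorrow, rinse three or four times with sterile water, then apply 10 to 20 µg/mL laminin for two hours at 37 °C. Keep the grids wet throughout.

Next, consider the suspension. Triturate gently with DNase and pass it through a 40 µm strainer. Your 150k is reasonable for a 35 mm dish, but crowded if confined to a central glass well. Aim for roughly 150 to 200 cells per square millimeter, and avoid swirling.

Look an hour or two after plating. Clumps already present point to dissociation, while single cells that gather over the following days point to adhesion. Include a coated coverslip: if that clumps too, suspect the polylysine stock or cell health.

If only the grids fail, soak the next batch overnight in medium after coating, or try gold grids with a silicon dioxide film.

Before discarding the DIV 7 grids, check one with calcein AM. Somata are too thick to image without milling anyway, and there may be plenty of fine processes crossing the carbon that will give you synapses by DIV 14.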